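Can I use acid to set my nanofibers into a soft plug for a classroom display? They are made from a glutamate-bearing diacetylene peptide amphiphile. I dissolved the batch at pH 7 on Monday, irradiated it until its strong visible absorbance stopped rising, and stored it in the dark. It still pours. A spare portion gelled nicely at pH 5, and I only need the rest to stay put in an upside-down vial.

Acidifying until a gel forms is the usual route, and its drawback is that doing so before irradiation can reduce polymerization, apparently by packing the diacetylene monomers unfavorably. Your batch was already irradiated to a plateau at pH 7, so the covalent polymer has formed and that concern does not apply. Go ahead and bring it gradually to pH 5, just as you did with the spare portion. Let it rest in the display vial, then invert it to confirm that it holds. You need no further polymerization screen.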